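A biologist with a quickly clustered family tree of cells would naturally assume that keeping its shape and refining its dates must improve a growth estimate. Instead, the rate can come out far too high. Possibly, misplaced cells that cannot be moved force the model to crowd divisions near the start.

A spectroscopist timing electron hops between two halves of a molecule might likewise borrow the spectral line width of a single half. But hopping averages away some of that width. The simulated lines are then too broad, and the fitted hopping rate may rise to compensate.

Each has locked an uncertain ingredient, and so risks distorting the very number being sought.

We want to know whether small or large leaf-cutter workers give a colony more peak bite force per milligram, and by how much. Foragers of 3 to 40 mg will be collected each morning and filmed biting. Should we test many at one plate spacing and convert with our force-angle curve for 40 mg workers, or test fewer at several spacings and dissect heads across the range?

The first route carries a description from one kind of subject to all the others. The borrowed curve is our frozen tree or line width, and force per milligram is the number that must give way. A small ant biting at 65° would be judged well past its best angle and have its force raised, exaggerating the return on small workers.

In fact, that ant may already be at its peak. The optimum appears to fall from about 65° in the smallest workers to 50° in the largest, although this is a model-based inference from one species. Take the second route.

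1. Test at least eight ants within about 25% of each dissected specimen's mass, at varied spacings.
2. Correct for bite direction and lever length.
3. Fit the optimum separately by size class, pooling only if the classes agree.
4. Convert each bite to peak force with its own class's curve, and only then divide by mass.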